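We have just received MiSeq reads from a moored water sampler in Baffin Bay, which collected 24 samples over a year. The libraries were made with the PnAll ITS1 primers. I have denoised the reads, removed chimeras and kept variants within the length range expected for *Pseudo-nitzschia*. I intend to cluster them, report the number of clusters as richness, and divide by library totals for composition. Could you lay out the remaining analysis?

The essential addition is taxonomic assignment ahead of both calculations. PnAll perfectly matches the common Arctic diatom *Fragilariopsis oceanica*, and may amplify other polar genera, whichever instrument reads the products. The *F. oceanica* product, 190 bp in fragment analysis, is within the target range and will survive your length filter. It would count as an extra species, and if it took a third of a library, every target share would come out a third too low. Changes in water mass could then resemble seasonal succession.

1. Assemble verified ITS1 references that include *Fragilariopsis* and other regional diatoms. A database containing only *Pseudo-nitzschia* can force wrong matches. Screen the references for primer sites and predicted lengths, allowing for any primer trimming.
2. Sort variants by sequence into confirmed *Pseudo-nitzschia*, identified non-targets and unassigned. Amplification alone does not establish the genus. Inspect alignments for the abundant variants, and do so again with each new run.
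3. Merge variants belonging to one species, such as the two *P. seriata* genotypes. Richness is the number of confirmed target species. Adding unassigned clusters gives an upper estimate.
4. Calculate each share as that species' reads divided by all confirmed *Pseudo-nitzschia* reads in the sample. A library without target reads has zero richness and undefined shares.
5. Tabulate *F. oceanica*, other non-targets and unassigned reads separately as fractions of the whole library.
6. Repeat the calculation with unassigned reads added to the denominator. If your interpretation changes, work on identifying the responsible variants, for example by sequencing local isolates.

Where non-target reads prove scarce, the adjustment will be small. Either way, you are measuring amplified ITS1 copies. The target-only denominator follows from what the sequences are, and you would need paired cell counts to learn how well it tracks cells.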